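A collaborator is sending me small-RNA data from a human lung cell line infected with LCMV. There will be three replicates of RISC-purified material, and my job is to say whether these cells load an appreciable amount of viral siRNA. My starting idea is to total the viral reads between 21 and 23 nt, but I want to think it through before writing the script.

That total could run high. LCMV Armstrong yields terminal reads with an extra, non-templated 5′ G, peaking at 20 nt in mouse spleen, while 21-nt terminal reads abound in mouse stem-cell TraPR libraries. In human cells, that's something I need to check for. I'll align with soft-clipping to full-length segments, mark reads starting at a terminus with that G, and tally each replicate twice, including and excluding them. This won't tell me whether Dicer made them, which remains an open question. I'll send both tallies if they support different answers, and the usual one if they agree.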